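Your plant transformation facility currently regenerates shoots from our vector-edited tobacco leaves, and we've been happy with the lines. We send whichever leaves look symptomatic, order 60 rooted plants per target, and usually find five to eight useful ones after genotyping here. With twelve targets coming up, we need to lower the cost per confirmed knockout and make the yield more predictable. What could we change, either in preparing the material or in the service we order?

The biggest gain should come from choosing leaves by measured editing, since symptoms show infection but say little about how much cutting has occurred. You currently pay for about eight to twelve rooted plants per useful line. I'd make these changes in order:

1. Sequence the target from three or four young, systemically infected leaves per plant, checking both homeologues. Sample beside the tissue you'll send, and ship the best promptly, cool and unfrozen.
2. Set a threshold, provisionally 50% editing in each homeologue. Below that, retest newer leaves in a week or two, and replace guides that stay poor. Four alleles must be hit, so modest gains here count for a lot. If you deliver eggplant mottled dwarf virus (EMDV) by grafting, make tobacco the rootstock and inoculate a healed benthamiana scion, since tobacco edits better there, probably through fuller infection.
3. Ask us to quote for unrooted, numbered shoots with tissue samples, then root only those you choose. Take one shoot per explant to keep lines independent, and recheck after rooting for chimerism.
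4. Order in stages, starting with about 24 shoots per target and holding the remaining cultures until you have genotyped them.
5. For stubborn targets, keep plants with three disrupted alleles and self them. About a quarter of the progeny should be full knockouts, at the cost of a generation.

Leaf editing can overstate yield, apparently because infected cells regenerate poorly. With EMDV, budget for an edited fraction about half the leaf figure, and fewer full knockouts. Your vector may differ, so I'd pilot this on two targets, recording leaf editing against knockout yield, and use that to size the other ten orders.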